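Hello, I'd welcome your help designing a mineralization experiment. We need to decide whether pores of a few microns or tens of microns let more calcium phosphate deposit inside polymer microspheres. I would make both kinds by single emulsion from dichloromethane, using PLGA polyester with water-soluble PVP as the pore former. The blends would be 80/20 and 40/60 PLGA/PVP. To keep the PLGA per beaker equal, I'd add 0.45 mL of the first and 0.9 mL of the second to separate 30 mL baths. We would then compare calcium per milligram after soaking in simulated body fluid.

Use 0.6 mL for both blends. Your volumes give oil-to-water ratios of 1.5% and 3%, and that ratio itself affects pore width. For 80/20 PLGA/PVP in dichloromethane, pores are submicron at 1%, micron-scale at 2–2.5%, and small or absent from 3%. Whether 40/60 has the same limits is unsettled, but if so, your supposedly wide-pored group could be nearly dense. At 2%, that blend gives pores of tens of microns.

1. Dissolve each blend at 200 g/L total.
2. Inject 0.6 mL into 30 mL of 0.5% w/v polyvinyl alcohol, and homogenize for one minute at a shared speed within 10,000–13,000 rpm.
3. Evaporate overnight, freeze-dry, wash out the PVP, and sieve to 40–100 µm.
4. Measure pores in whole and fractured particles by scanning electron microscopy.
5. Soak the particles, assay calcium, and use cross-sections to distinguish internal mineral from surface crust.

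Equalize the PLGA by weighing the finished particles, and base your choice on calcium plotted against measured pore width.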